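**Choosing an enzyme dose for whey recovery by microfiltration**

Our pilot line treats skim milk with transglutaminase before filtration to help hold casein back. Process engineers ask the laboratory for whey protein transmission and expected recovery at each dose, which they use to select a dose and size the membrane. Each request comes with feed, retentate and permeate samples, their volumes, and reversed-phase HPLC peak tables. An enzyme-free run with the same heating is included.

1. Keep the peak tables out of the sizing calculation until they are confirmed. Cross-linked products probably co-elute with whey proteins, so even unchanged peaks can conceal losses. An inflated retentate value would make transmission look too low.

2. Examine the feeds from all doses by non-reducing 4–20% SDS-PAGE with milk standards. Dose-dependent fading of whey monomers shows protein being modified before it reaches the membrane. Quantify this by calibrated densitometry, because extra membrane area cannot restore it.

3. Bring each stream to pH 4.6, filter at 0.45 µm, and measure Dumas nitrogen. Subtract non-protein nitrogen, multiply by 6.38 and correct for dilution. This estimates soluble whey protein independently of the column.

4. Inspect those filtrates on a gel, since acid-soluble cross-linked material would also be counted. Flag the estimates if it appears.

5. Calculate transmission as permeate concentration divided by retentate concentration. Calculate recovery as permeate whey mass divided by whey mass in an equal batch of control feed, so that enzyme losses count against each dose. Give the engineers both figures with their uncertainties.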